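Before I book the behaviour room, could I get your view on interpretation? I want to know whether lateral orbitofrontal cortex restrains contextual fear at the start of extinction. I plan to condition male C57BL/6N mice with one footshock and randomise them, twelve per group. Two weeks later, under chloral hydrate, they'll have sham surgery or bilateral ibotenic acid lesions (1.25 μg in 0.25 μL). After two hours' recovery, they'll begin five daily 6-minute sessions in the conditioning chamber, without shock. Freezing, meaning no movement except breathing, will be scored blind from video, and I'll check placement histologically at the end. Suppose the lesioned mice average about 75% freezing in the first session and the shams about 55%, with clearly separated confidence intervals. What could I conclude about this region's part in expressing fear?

The interpretation depends on the state of the cortex during the first session. Ibotenic acid is a glutamate receptor agonist that kills neurons through sustained excitation, with degeneration developing over many hours to days. Two hours after surgery, the injected region is likely to contain a mixture of abnormally firing, depolarisation-blocked and dying cells. It may be driving connected regions, including the amygdala, and toxin may be acting beyond the eventual lesion. Extra freezing could therefore reflect either too much orbitofrontal output or too little. Final histology will show where cells died, but not what they were doing during that session.

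The second concern is whether the immobility represents fear. A settled orbitofrontal lesion would not be expected to cause much motor suppression, but these mice will be recovering from both chloral hydrate and an active excitotoxin. Shams control for the anaesthetic alone, leaving toxin-induced lethargy, seizure-related arrest and delayed recovery uncontrolled. All can meet the definition of no movement except breathing, even with blind scoring. The difference of 20 percentage points amounts to just 72 seconds in six minutes, which these effects could easily supply.

The result would therefore show that ibotenic acid infusion increases immobility two hours after surgery. It would not establish that lateral orbitofrontal cortex normally restrains fear expression, and later sessions would inherit the effects of that abnormal first exposure. Before booking the room, allow about one to two weeks between surgery and testing. Operating a week after conditioning would preserve the two-week memory age. Add a measure of immobility in a distinct neutral context, or unshocked lesion and sham groups. Higher freezing that is specific to the conditioned context after recovery would support the proposed restraining role.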